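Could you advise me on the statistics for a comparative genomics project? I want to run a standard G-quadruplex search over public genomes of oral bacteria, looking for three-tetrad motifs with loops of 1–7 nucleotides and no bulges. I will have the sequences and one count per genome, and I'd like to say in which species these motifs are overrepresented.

Test every count against two expectations, one from dinucleotide-preserving shuffles of whole contigs and another from the same shuffle restricted to 1-kb windows. The first alone can mislead: expect about four of every five oral genomes it flags to lose that status under the second.

Failing locally doesn't make the motifs accidental, and the source of the lost excess, whether diffuse G-rich sequence or repeats and clusters, remains unresolved. Show both outcomes, identify repeated motif sequences wherever either test finds an excess, and base your headline claim on species that clear both.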